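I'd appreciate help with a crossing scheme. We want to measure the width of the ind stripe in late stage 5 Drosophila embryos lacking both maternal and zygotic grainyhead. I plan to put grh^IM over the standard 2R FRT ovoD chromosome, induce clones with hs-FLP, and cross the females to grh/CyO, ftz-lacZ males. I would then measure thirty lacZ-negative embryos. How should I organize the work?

Change the mothers first. The standard 2R ovoD chromosome and grh are lethal together, so your scheme produces no females to lay those embryos.

1. Build hs-FLP; FRT42D grh^IM/FRT42D GFP females, using a GFP that mothers load into eggs, and give the heat shock during larval life.
2. Cross them to your heterozygous males, making sure that these carry no GFP.
3. Under a fluorescence dissecting scope, pull out the GFP-negative embryos, which are the products of mutant clones, and only then fix them.
4. Allow for repeated collections, because the yield is low, and probe ind and lacZ together.

Also drop the rule that lacZ-negative means null. Without maternal grh, it looks as though very few embryos show stripes, although half should have the balancer. Process GFP-positive siblings of the same stage beside them, and require stripes in about half of each group before using the marker.

Expect ind to vary from thin and faint to nearly gone. Whether zygotic genotype explains that spread is unresolved, so severity cannot substitute for a marker. If the stripe check fails, report all thirty widths together, with zygotic genotype unspecified.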